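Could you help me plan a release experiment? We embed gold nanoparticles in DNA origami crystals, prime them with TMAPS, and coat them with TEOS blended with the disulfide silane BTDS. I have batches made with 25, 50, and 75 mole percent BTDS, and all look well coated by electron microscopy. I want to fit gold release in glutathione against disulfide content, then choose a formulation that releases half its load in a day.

A quick fit would treat your feed percentages as coating compositions, and could predict a release time for crystals that never open. Even a minority of TEOS can leave a shell that resists glutathione, probably because it forms an uncleavable network before much BTDS joins.

Establish a degradable batch without TEOS first.

1. Shake 40 µL of crystals (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C.
2. Add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over eight hours, and shake overnight.
3. Incubate portions with and without fresh 10 mM glutathione for three hours, then wash.
4. Challenge them with magnesium-free Tris-acetate-EDTA for at least three hours, beside bare and TEOS-coated controls. Microscopy should show only bare and reduced BTDS crystals disassembling.

Then measure release in your intended medium, remembering that magnesium can hold reduced crystals together. Evidence on blends is thin and labs disagree, so put each existing batch through steps 3 and 4 before fitting anything.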